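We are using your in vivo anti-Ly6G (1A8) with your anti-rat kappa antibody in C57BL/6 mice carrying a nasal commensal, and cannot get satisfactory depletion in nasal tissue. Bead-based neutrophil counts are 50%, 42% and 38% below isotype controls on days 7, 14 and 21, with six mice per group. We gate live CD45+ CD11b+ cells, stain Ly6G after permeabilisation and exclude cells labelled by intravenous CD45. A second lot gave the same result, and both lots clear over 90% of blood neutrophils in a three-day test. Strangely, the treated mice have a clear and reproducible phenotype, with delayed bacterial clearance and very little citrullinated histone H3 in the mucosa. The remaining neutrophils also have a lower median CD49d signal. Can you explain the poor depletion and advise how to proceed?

Your depletion may be better than the total suggests. My best bet is that you are removing Siglec-F+ nasal neutrophils while many Siglec-F− ones persist. Siglec-F+ cells are CD49d-high and form NETs more readily, so their loss would fit your phenotype and lower CD49d, although a median cannot prove it. This uneven depletion may not occur in every model, so check it in yours. Your staining and lot tests argue against masking or faulty antibody.

Before changing the dose, count both subsets against isotype controls at each timepoint. Split your intracellular Ly6G+ gate by Siglec-F using a fluorescence-minus-one control, keeping Siglec-F and CD11c out of any dump channel. If your files lack Siglec-F, reanalyse CD49d-high and CD49d-low counts meanwhile. Near-complete loss of Siglec-F+ cells with a smaller fall in the rest supports selective depletion. A uniform CD49d shift suggests altered phenotype instead, since antibody-coated survivors may function poorly. Then sort both populations from control mice and compare NET formation and killing with treated survivors, adding CD101 and CXCR2 to characterise them.

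Escape through anti-rat antibodies and increased production is the next possibility, given the drift from 50% to 38%. Check blood counts and anti-rat IgG on days 14 and 21, as a three-day test misses this. If blood rebounds, use shorter windows or a murinised 1A8. Also check sections, because marrow from nasal bones escapes intravenous labelling and can inflate counts.

If the loss is selective, keep your regimen and report each subset alongside totals. That would implicate Siglec-F+ cells without proving sole responsibility, since 1A8 targets both. If you need all neutrophils gone, consider a genetic model such as Mrp8-Cre Mcl1-floxed mice.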